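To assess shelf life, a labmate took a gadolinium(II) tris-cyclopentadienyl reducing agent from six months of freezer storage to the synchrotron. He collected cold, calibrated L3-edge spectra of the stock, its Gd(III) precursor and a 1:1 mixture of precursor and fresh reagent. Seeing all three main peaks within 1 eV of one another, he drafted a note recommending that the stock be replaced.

The recommendation is premature, because this reagent's extra electron occupies 5d and barely shifts the peak even in intact material. He should compute second derivatives of the normalized spectra with the same grid and light smoothing, then locate the precursor's extra minimum 2–3 eV below its peak maximum. Reduction removes this feature. If the stock lacks it while the precursor and mixture show it at comparable noise, the stock is predominantly Gd(II). A weakened minimum indicates some Gd(III). Any purity figure would need a mixture series.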